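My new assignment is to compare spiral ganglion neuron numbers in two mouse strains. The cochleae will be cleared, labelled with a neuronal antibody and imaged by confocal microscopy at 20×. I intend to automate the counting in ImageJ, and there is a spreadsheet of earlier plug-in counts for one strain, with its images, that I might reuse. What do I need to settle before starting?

Numbers like these come from a plug-in such as ITCN picking out cell-sized spots, so they reflect the software as well as the tissue. ITCN exists as two downloads. In fixed, cleared guinea pig cochleae imaged by autofluorescence, the one without a threshold control gives around 1.6 times the manual tally on average. The UC Santa Barbara one, at threshold 0.1, averages near the manual tally. Mixing downloads might therefore give me a false strain difference, so I must learn which version and threshold produced that spreadsheet.

I have a different species, stain and objective, and neither the size of the excess nor the accuracy of 0.1 is established for those conditions. I'll start with Santa Barbara at 0.1 and choose a subset of areas spanning mice and cochlear turns. Those same areas will be counted by hand, blind to the automated results. If automated divided by manual is consistently well above 1, the counts are inflated.

That comparison goes first on my schedule, and any earlier images counted without a threshold control get counted again.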